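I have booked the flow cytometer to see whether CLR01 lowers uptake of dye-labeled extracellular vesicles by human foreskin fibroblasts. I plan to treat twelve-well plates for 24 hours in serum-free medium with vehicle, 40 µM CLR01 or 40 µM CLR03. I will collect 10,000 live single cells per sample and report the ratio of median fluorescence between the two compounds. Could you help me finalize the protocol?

Change the dosing first. Your cells should cope with 40 µM CLR01, but CLR03 can impair their viability beyond approximately 16.7 µM. A live gate does not solve this, since stressed cells can exclude a viability dye while handling vesicles abnormally. Collecting a fixed number of events also conceals cell loss.

1. Expose cultures at your planned density to each compound for 24 hours without serum, covering 5, 10, 15, 20, 30 and 40 µM. Assess MTT and count attached nuclei. Support for the quoted limit is slim, so let these measurements decide.
2. Define acceptable viability beforehand, for instance at least 90% of vehicle, and find the highest acceptable dose of each compound separately.
3. Calculate your fluorescence ratio only at shared acceptable concentrations, perhaps 10 and 15 µM. Verify that CLR03 leaves cell yield and median fluorescence close to vehicle.
4. Unless CLR03 passes at 40 µM, report that CLR01 dose relative to vehicle, together with viability, and explain that it has no matched test of cavity dependence.

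Avoid rescuing the control with serum, which can suppress CLR01 activity.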